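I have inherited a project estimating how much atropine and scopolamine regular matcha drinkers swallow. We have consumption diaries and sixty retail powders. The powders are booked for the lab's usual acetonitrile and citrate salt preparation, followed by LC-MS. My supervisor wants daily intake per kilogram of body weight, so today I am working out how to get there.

The natural move is to hydrate the powders as usual and multiply concentration by consumption. But hydration can turn low positives into nondetects, distorting my intakes. At citrate pH these alkaloids are protonated, and they probably leave with the discarded water. I will begin by shaking dry matcha in pure acetonitrile for about 30 minutes, adding salts afterward. Since the evidence is slim and comes from spikes, I will also prepare spiked matcha wet and dry, matching acetonitrile volumes, and adopt hydration only if the uncorrected peak areas favor it.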